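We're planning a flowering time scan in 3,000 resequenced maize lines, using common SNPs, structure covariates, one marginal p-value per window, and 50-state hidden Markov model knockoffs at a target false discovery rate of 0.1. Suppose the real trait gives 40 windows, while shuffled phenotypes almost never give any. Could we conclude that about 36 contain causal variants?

Your check removes all the signal, whereas your analysis scores correlated candidates singly with signal present. Errors that consist of true effects spilling onto bystanders vanish under such a check, however frequent they are in real use.

A null window linked to a flowering gene receives that spillover. If its knockoff receives less, the window wins unfairly, and 36 overstates your true finds. Shuffling would look clean either way.

Spillover is the probable reason that these knockoffs, paired with marginal scores, can miss their target in human sequence, even with 50 states and common variants. Sequential regression knockoffs meet it there. Whether maize behaves likewise needs testing.

So keep your genotypes, simulate hundreds of traits with known causal SNPs and realistic effects, and run both generators with your exact score. Average the fraction of selected windows with no causal SNP, entering zero for empty runs. Claim roughly 90% true only for a pairing that passes. Until then, call 0.1 nominal and say that the real rate may be higher.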